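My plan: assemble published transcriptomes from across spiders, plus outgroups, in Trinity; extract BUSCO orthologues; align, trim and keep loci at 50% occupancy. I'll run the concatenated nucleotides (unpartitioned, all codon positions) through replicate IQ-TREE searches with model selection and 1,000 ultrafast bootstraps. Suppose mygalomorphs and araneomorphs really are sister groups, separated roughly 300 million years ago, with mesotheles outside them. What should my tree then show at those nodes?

Let's put rough numbers on the branches. A split 300 million years ago gives us 600 million years between living tips. At a few synonymous substitutions per site per billion years, we expect around two or more changes at freely varying third positions, so many will be saturated. First and second positions in conserved BUSCO genes change perhaps ten times more slowly and retain plenty of history.

Could the saturated third overwhelm the rest? Model selection will almost certainly include rate variation, which lets fast sites contribute little to deep splits even without partitioning. To mislead us, they would need a consistent bias, such as shared base composition, strong enough to outweigh the slower sites. That can happen on very short internal branches. Here we probably have hundreds of loci, roughly a hundred thousand or more slower sites, and substantial stems defining the major groups. Half occupancy still leaves ample overlap.

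We should therefore recover Mygalomorphae and Araneomorphae as monophyletic sisters, forming Opisthothelae, with Mesothelae outside them once we root on the outgroups. We expect agreement across searches and ultrafast bootstrap support at or near 100. Saturation may distort deep branch lengths, but it is unlikely to change these nodes.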